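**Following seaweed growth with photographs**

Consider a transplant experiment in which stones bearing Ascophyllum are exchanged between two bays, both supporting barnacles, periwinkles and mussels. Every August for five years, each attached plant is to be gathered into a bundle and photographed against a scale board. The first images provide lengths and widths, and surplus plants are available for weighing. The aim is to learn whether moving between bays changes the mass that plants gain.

Ordinarily, mass is predicted from length and greatest bundle width, but settling mussels widen that outline, mimicking growth. Untangling their threads snaps shoots. A good calibration reveals neither fault.

Instead, take length, L, from the photograph and tape the girth, c, 2–3 cm above the holdfast, leaving tangles intact. Calibrate ln(mass) = a + b ln(Lc) on surplus plants measured identically, then cleaned and weighed. You sacrifice precision for a measurement that remains usable after heavy settlement. These mussel effects remain unquantified, so check them by photographing fouled spares before and after cleaning.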